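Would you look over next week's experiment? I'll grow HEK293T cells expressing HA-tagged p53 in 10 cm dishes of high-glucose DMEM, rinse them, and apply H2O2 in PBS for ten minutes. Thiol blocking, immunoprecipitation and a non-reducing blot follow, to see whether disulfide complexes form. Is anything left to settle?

You've defined ten minutes of these cells' lives, but earlier handling can change what a fixed dose does. In yeast, for instance, a preceding sugar-free wash weakens azide's slowing of intracellular particles, for reasons unknown.

Your relevant history is days of abundant glucose, which a rinse won't undo. The evidence is limited, but such cells show almost no p53 complexes after a bolus, even in PBS, probably because they reduce disulfides so efficiently. You would risk a false negative.

Grow them in low-glucose DMEM, at 1 g/L, and add the peroxide in low-glucose medium. Try both overnight and several days of adaptation. Retain some high-glucose dishes for comparison, with untreated controls in each medium and 200 µM diamide as a positive control.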